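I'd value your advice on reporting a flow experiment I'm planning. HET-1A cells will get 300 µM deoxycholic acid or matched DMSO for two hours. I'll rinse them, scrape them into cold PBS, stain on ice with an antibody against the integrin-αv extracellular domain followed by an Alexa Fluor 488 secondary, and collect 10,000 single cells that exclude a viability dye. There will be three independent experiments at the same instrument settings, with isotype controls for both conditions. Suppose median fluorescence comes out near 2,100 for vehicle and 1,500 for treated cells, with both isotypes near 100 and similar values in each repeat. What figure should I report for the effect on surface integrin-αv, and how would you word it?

Your comparison depends on the two samples differing only in treatment, so scraping deserves a look first. It tears some cells, and that damage might not cancel if deoxycholic acid makes them more fragile or easier to lift. However, your viability gate removes cells that remain leaky, and cold harvesting and staining largely stop integrin trafficking. To create this result, scraping would have to remove or hide nearly a third of the αv specifically on treated cells while leaving them dye-negative. That seems unlikely, particularly if viable fractions and scatter profiles are similar.

The rinse could also act unequally, because deoxycholic acid may loosen cells that you then discard. It would take substantial loss to move the median much, and if the lost cells had the least αv, you would be underestimating the decrease. Counting cells in the medium and rinse would show the extent, and your wording can specify the population measured.

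Background is the same in both arms, but it needs subtracting because it doesn't cancel in a ratio. That gives (1,500 − 100)/(2,100 − 100), or 0.70. The matching isotypes also argue against a treatment-related change in autofluorescence or nonspecific binding.

I would report a reduction of about 30%, calculating it within each experiment and giving the mean and spread of the three values. You could write: "Treatment with 300 µM deoxycholic acid for two hours reduced surface integrin-αv staining on viable, adherent HET-1A cells by approximately 30% relative to vehicle (isotype-subtracted median fluorescence intensity, three independent experiments)." Keep claims about internalization or degradation for experiments that measure them.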